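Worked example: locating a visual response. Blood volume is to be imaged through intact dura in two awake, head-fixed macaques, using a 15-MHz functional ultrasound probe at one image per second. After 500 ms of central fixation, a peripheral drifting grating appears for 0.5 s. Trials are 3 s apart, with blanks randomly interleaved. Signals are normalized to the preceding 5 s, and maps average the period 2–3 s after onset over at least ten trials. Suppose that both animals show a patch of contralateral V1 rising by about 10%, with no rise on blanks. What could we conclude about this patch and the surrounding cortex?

Let's walk through what touches this preparation. The dura and coupling medium attenuate sound, the probe may press on or slightly warm tissue, and head fixation leaves some movement from licking any reward. Each could alter sensitivity or background signal. But all are shared with blanks, and to mimic our result they would have to act only after gratings, in contralateral V1, in both animals. That is implausible.

Now we look at timing. The vascular response lasts several seconds, so our 5-s baseline includes some of the preceding trial's response. That would tend to shrink the measured rise and make blanks dip slightly. Because order is random, both trial types inherit similar histories, so carryover cannot create their difference. Our 2–3 s window should fall near the peak.

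We can therefore conclude that the grating evokes a local blood volume increase, indirectly marking the V1 population representing that part of the visual field. The 10% is a relative Doppler change under this timing, and the patch's edges reflect vascular spread and our threshold. Surrounding cortex shows no comparable response to this stimulus, as we expect if it represents other locations, although weaker activation or suppression there could go undetected.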